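A reporter assay is meant to show how often prime editing writes a stop signal into a gene, using lost protein as the measure. However, merely directing the editor's DNA-nicking enzyme to that gene can lower protein, by an unknown mechanism. A control guide that targets nothing misses this, inflating the estimate.

Restoring a deleted bacterial gene is meant to prove its function. But if a sugar switches on the replacement, the sugar alone can sometimes restore the trait. Comparing cultures with and without sugar then falsely credits the gene.

Each control removes several things when only one is in question.

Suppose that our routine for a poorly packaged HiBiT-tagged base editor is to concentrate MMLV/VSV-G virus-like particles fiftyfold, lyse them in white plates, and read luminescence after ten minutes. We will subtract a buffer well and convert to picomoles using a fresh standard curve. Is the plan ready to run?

Here too, the control drops the tested feature together with its accompaniment, whose effects will be miscounted.

| Case | Credited | Also missing from control |
|---|---|---|
| Editing | Written change | Targeted nicking enzyme |
| Bacteria | Restored gene | Sugar |
| Our assay | Tag | Particles |

The plan is not ready. These particles give lytic HiBiT signal even without a tag, so the picomoles will be too high and could be wholly spurious. Untransfected medium would miss this too. Although the bacterial problem can be avoided by changing inducer, our particles have to stay, so their contribution must be measured.

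Prepare about three matched batches with untagged editor, and measure p30 capsid in both types. From buffer-corrected readings in the linear range, calculate S = T − U × (Pt/Pu), where T and U are tagged and untagged signals and Pt and Pu are their particle inputs. Convert S to picomoles only if it exceeds three standard deviations of the untagged batches at that input.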